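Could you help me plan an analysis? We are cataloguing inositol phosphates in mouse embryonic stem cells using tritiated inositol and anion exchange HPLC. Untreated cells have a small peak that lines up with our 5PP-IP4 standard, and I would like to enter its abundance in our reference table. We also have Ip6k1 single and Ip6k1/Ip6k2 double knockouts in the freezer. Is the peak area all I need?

The full area probably overestimates it. Label the double knockout alongside wild type at least three times, confirming that it lacks detectable IP6K3, IP7 and IP8. Integrate the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak separately, because its rise can conceal your peak's decline. After normalizing to lipid counts, enter wild type minus knockout, which assumes the co-eluting background is constant. Your peak may well be mostly IP6K-dependent without any treatment, yet leave a residue that you should list as unidentified. Evidence for this comes from human cells, so let your own comparison decide.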